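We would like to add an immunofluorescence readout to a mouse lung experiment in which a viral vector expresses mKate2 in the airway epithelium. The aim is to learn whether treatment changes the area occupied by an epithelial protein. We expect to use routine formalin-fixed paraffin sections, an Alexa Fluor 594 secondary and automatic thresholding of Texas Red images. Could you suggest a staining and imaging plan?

Your airways will already be red before any antibody touches them. Formalin, embedding and dewaxing leave mKate2 clearly fluorescent in this tissue, and Texas Red filters pass its light together with that of Alexa Fluor 594. Every bright reporter cell outside your target would enlarge the measured area. Stricter thresholds cannot distinguish similar intensities, and excluding reporter cells can throw away true staining.

Assign that channel to mKate2 and begin with Alexa Fluor 647 for your protein, exciting it near 640 nm.

Alongside the stained slides, prepare reporter-positive and reporter-negative lung matched for treatment and processing. Include any retrieval, but leave off the antibodies. Examine both with your planned exposure and threshold and the same display range. The stain channel is usable when both remain below threshold. Signal from the positive lung alone is bleed-through, whereas signal from both calls for dealing with autofluorescence.

Replace 594 with 647 in your protocol, and use one threshold, set against those controls, for all treatment groups.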